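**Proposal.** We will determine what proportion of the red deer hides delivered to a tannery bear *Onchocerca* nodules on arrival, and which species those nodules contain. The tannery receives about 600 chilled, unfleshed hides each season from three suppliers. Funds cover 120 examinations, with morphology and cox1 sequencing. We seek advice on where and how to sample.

**Review.** This material has already been stripped from something larger, and such a step favours whatever is firmly attached to the retained part. In red deer, *O. jakutensis* nodules accompany the hide, while *O. flexuosa* nodules largely remain in the back-muscle fascia. A description of the herds' parasites would thus require both surfaces.

That sorting may well occur at these suppliers, but it misleads only when conclusions extend to the animal. The applicants ask what arrives at the tannery, and a nodule left on a carcass is no part of that quantity.

Ordinary hide inspection is right. Draw 120 hides at random across the season's deliveries, search each entire inner surface, identify the worms, and report the results per delivered hide.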